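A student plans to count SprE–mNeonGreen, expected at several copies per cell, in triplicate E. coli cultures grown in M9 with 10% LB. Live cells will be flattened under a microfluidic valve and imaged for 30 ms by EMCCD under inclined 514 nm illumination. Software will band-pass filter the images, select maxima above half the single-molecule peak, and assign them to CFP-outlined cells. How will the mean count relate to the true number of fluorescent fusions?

The software responds to any compact peak of light above its threshold, so I first ask what it would find in a cell with no mNeonGreen. Camera noise is mostly confined to single pixels, and cellular autofluorescence is mostly diffuse, so the band-pass filter suppresses both. At 514 nm, flavins are excited much less than in the blue, CFP is barely excited, and inclined illumination limits background from the diluted LB. Against a bright tag like mNeonGreen, I would roughly expect a fraction of a false spot per cell. It would take one or more to seriously distort a mean of several, so this is unlikely to dominate.

Next I ask what could hide a real molecule. A cytoplasmic protein would ordinarily smear over 30 ms, but flattening slows diffusion sharply and keeps molecules near focus. A threshold at half the single-molecule peak should then retain most of them, losing a minority that blink, bleach early or remain mobile.

Two molecules can also merge into one maximum. With a flattened cell covering roughly 3 to 4 square micrometres and a resolution of about 0.25 micrometres, five randomly placed molecules would lose something like 10% of their count to overlap. That would become serious at a few tens of copies, well above the expected level. Immature tags don't enter this comparison, because the question concerns fusions that are already fluorescent.

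I therefore expect the mean count to be close to the true number of fluorescent fusions, probably a little low, by roughly 10 to 20%, with the largest shortfall in the fullest cells. The student should take the 514 nm image before the CFP image to avoid prior bleaching, and run a CFP-only strain through the same analysis to measure and subtract the small false-spot rate. Total SprE will be somewhat higher, since some tags will not yet have matured.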